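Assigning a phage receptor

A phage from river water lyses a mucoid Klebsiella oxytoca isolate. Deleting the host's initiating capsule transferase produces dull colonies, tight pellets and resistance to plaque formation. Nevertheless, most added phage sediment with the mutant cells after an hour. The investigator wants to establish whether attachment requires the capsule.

The usual first move is to propose a second receptor. However, dull colonies establish only that bulk capsule is missing. One mutant may retain long polysaccharide and bind most phage, while a lookalike binds almost none. Assay at least two different capsule mutants, equally dense, at 10 and 60 minutes. Then compare their polysaccharides, extracted from equal cell numbers, on an alcian blue gel. Rising adsorption confined to mutants with large polymer implicates that material, whereas adsorption without it favours another receptor. Evidence for such retention is mixed, so test each host.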